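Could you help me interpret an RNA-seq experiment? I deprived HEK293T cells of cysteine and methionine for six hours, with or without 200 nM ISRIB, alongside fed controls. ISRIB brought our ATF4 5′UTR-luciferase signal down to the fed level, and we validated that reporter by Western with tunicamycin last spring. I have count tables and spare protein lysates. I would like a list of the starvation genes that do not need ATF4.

Most people would first label every gene still induced with ISRIB as ATF4-independent. But under this starvation, ISRIB can silence the weakly induced reporter while only partly reducing ATF4 protein, whatever the agreement under tunicamycin.

Blot your spare lysates for ATF4 before classifying genes. Calculate inhibition as (starved − starved with ISRIB)/(starved − fed), separately for bands and luciferase at the same time point. If the treated band exceeds the fed band, leftover ATF4 could drive those transcripts. Call them "induced despite ISRIB", and test independence by knocking out ATF4.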